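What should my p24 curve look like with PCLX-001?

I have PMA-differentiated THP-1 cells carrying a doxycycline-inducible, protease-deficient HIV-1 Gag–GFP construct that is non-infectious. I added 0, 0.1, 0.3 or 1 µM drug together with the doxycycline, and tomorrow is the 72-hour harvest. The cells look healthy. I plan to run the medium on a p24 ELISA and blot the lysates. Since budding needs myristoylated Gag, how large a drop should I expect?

Best answer: Expect p24 to rise, perhaps about threefold at your top dose, even though particles may become undetectable. Unassembled Gag apparently escapes in soluble form, and the ELISA counts it. With unchanged lysate Gag, that would look like improved budding.

Measure the particles separately tomorrow. Clear the medium at 3,000 g for 10 minutes and reserve some for "total supernatant p24". Spin the rest through 20% sucrose at roughly 120,000 g for an hour at 4°C, then blot equal proportions of the pellets. Divide each total, pellet and lysate value by its vehicle match. A higher total, weaker pellet and steady lysate indicate blocked assembly with soluble release.

Measure viability and confirm reduced labeling with a clickable myristate analog, as even 2 µM can be toxic. If a pellet is blank, spike that medium with vehicle medium and check that the band returns.

The size of the rise comes from a single engineered line, and the exit route is unknown. Assay the layer above your cushion to confirm soluble Gag.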